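How much of a measurement belongs to the thing on its label? Biologists detect DNA:RNA hybrids by spotting bacterial DNA on a membrane and adding an antibody. That antibody also binds double-stranded RNA left in the preparation, so a dark spot can exaggerate the hybrids considerably.

Seaweed chemists add calcium to an extract and weigh the precipitate as alginate, a gelling polymer. Other material comes down too, and after a mild extraction the pellet may hold very little alginate. Both methods collect several things under one name.

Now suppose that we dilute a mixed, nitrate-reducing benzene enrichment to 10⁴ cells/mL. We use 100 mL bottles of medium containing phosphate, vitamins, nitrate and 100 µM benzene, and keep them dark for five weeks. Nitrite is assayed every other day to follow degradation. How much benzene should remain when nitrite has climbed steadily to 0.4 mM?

Again we have a signal with several possible sources, and every extra source inflates the estimate for the one we care about. Nitrite is our spot or pellet. Nitrate reduction on other foods is our stray RNA or unwanted precipitate. Divide by the theoretical 15 nitrite per benzene, and you would announce that a quarter had gone.

Expect instead that nearly all of it remains. In these dilute cultures, vigorous growth and roughly half a millimolar nitrite can come first, apparently because other community members use the vitamins. When benzene consumption follows, nitrite accumulates more slowly, which no analogy would have told you. The turning point may differ in your culture, so measure nitrate and nitrite together, look for where nitrite stops matching nitrate loss one for one, and confirm benzene loss there by gas chromatography.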